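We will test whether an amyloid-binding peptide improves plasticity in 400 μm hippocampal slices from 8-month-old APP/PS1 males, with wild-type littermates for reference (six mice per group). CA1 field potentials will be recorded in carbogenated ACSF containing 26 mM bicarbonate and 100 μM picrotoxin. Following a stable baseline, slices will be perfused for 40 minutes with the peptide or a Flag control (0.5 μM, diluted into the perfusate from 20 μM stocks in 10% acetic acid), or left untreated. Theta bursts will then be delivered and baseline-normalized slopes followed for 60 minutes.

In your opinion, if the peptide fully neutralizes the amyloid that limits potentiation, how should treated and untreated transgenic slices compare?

Neutralizing the amyloid should raise potentiation towards wild-type levels, provided the slices tolerate the perfusate. Going from 20 to 0.5 μM is only a 40-fold dilution, which leaves 0.25% acetic acid, or about 44 mM. That exceeds your 26 mM bicarbonate. Carbogen cannot restore the lost buffer, and the pH should fall to roughly 5.

Forty minutes at that pH, with a membrane-permeant acid also acidifying the cytoplasm, should strongly suppress transmission, inhibit NMDA receptors and probably injure the slices. Any effect of the peptide itself on basal transmission would be minor by comparison. Untreated slices would look fine because they never meet the acid, while Flag slices would share the damage, making the peptide seem merely inactive. Renormalizing to a depressed baseline could even make recovery during washout resemble potentiation.

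As written, I expect treated transgenic slices to show collapsing responses and little or no true LTP, performing worse than untreated ones even if neutralization is complete. Check the pH of a gassed mock dilution first. Then remake both stocks in a compatible solvent, or at 2 mM or more, leaving under 0.5 mM acid in the bath. Confirm solubility, pH 7.3–7.4 and stable slopes during wash-in, and match the vehicle across groups.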